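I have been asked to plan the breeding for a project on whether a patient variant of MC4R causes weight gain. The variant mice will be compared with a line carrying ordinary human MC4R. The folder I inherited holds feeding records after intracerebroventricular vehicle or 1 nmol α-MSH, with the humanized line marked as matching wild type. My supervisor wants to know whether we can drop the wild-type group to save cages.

These records come from flooding receptors with agonist, so even an insensitive one could have suppressed feeding fully. My control might already be impaired, which would distort the variant's apparent effect. Before dropping anything, I will compare humanized mice and wild-type littermates on vehicle, about 40 pmol α-MSH and 200 pmol. Those amounts are only lightly supported, so I will first check that the lower is near the least that works in littermates. A genotype-by-dose interaction, with a deficit that disappears at the higher dose, would mean reduced sensitivity, and the wild types would stay.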